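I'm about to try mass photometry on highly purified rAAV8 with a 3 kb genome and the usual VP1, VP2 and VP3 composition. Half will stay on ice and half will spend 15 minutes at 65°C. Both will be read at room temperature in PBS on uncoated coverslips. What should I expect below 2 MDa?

Your histogram will reflect how particles behave at the glass as well as what is in the tube. Brief contacts can probably be misread as light objects, so a treatment that changes sticking can change the apparent amount of debris.

Unheated rAAV8 detaches readily. After your treatment, expect unbinding to drop from around 40% of capsid events to 5% or less. The cold half may thus show a broad smear and look worse than the heated half. However, heating may add a real genome peak near 1 MDa, so the total could go either way.

Don't label the smear as fragments: it can be mostly an artifact accompanying unbinding, even when your buffer blank is spotless. Plot negative masses too, and look for spreads on both sides that shrink as unbinding declines. Digest a portion with nuclease, which should remove a free genome peak. Leave the remainder unassigned unless sedimentation velocity finds species slower than capsids.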